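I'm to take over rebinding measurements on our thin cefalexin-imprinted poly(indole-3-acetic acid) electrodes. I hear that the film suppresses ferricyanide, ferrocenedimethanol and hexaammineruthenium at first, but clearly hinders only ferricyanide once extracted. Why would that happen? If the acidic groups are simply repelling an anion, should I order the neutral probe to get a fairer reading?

The cause isn't known. The other two might escape repulsion, or might transfer electrons over longer distances, but neither idea has been demonstrated.

I can choose without settling that. Both respond weakly at best to rebinding on this film, so going neutral would cost me my signal. I'll plot the fractional peak loss after incubation, (I₀ − I)/I₀, against log concentration, with non-imprinted films alongside because a big drop alone doesn't establish recognition. I'm ordering ferricyanide and using it at 10 mM in 20 mM phosphate.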